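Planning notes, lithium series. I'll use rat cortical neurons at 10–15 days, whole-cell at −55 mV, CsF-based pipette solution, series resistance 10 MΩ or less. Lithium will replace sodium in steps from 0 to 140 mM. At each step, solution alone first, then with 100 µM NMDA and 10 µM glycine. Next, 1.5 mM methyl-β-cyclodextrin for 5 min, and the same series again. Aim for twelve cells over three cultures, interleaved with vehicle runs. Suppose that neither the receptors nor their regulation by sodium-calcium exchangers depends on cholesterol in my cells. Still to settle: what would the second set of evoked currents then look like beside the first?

If I ended up wrongly reporting a cholesterol effect, the cause would have to be something cyclodextrin does that vehicle does not. The obvious candidate is the recording itself, since extracting lipid can loosen the seal or alter access. Measuring each solution alone lets me subtract steady leak, but it would not reveal a change in series resistance. For a roughly 1 nA current, a rise from 7 to 10 MΩ costs about 3 mV of a 55 mV driving force, or around 5%. That is too little to reshape the curve much, provided I enforce my limit throughout. Fluoride also tends to stabilise seals.

Cyclodextrin could also act on the receptors through other lipids, or directly. But 1.5 mM for five minutes is a mild exposure, and it is washed away for the second series, so a large, lasting effect independent of cholesterol seems unlikely.

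Then there is order. Repeated 100 µM NMDA, prolonged dialysis and lithium loading can cause rundown, while fluoride binds calcium and may weaken calcium-dependent regulation over time. These could noticeably shrink the later currents or shift their lithium sensitivity. However, time-matched vehicle cells undergo all of them, so they would only mislead me if I attributed the raw before-and-after difference to cyclodextrin.

Under my supposition, I expect the second set to look essentially like the first. Currents should still decline as lithium replaces sodium, because lithium carries current through the receptor less well and does not support exchanger-mediated calcium extrusion. Any loss of amplitude or change in desensitisation should match the vehicle runs, and the curves, each normalised to its own zero-lithium response, should nearly overlap. A clear change beyond vehicle, with stable leak and access, would count against my supposition.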